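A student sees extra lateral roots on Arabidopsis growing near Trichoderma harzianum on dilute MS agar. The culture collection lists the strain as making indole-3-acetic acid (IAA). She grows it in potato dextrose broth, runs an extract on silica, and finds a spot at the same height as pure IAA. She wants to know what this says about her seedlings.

Consider how the spot arises. For medium m and tryptophan supply t, write schematically:

S(m,t) = r × I(m,t) + C(m,t) + B(m,t).

Here S is the signal, I is fungal IAA, r is recovery, C is co-migrating fungal material, and B is background.

The seedlings concern I(MS), whereas she observed S(broth). No fixed factor connects them. I(MS) can be undetectable in a known producer, even with abundant tryptophan and branching roots. She must therefore culture in liquid MS, keeping broth alongside as the positive control.

Uninoculated medium reveals B, and IAA-spiked medium checks r.

Position cannot separate I from C, so she needs properties in which they differ. IAA should rise with its precursor, which calls for both media with and without 10 mM tryptophan. It must match the standard's colour after van Urk and Salkowski staining. The extract should also activate DR5::GUS auxin reporter seedlings within 24 hours, judged against solvent and IAA.

If only broth meets these conditions, I(MS) is below detection. The IAA explanation is then unsupported but not disproved, since traces go unseen and the flasks lack roots that might induce production.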